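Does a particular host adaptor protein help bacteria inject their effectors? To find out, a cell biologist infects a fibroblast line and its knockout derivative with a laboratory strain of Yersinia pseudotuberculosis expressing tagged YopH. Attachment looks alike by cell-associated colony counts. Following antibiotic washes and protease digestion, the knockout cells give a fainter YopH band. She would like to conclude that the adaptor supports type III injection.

**1. Why is equal attachment insufficient for her conclusion?**

The protease leaves behind injected YopH, but also YopH held in or secreted by internalized bacteria. Host lines can differ severalfold in uptake, even when the bacterium mostly stays outside. A knockout that merely engulfs fewer bacteria could therefore give a fainter band. Her colony counts add both populations together and cannot correct for this.

**2. What should she measure?**

Above all, she needs separate internal and external counts. She should infect chamber slides with the same medium, dose, and duration as the blot, plus an earlier time point before rounding. She should label external bacteria with a surface antibody, fix, permeabilize, and label all bacteria in a second color, also staining the YopH tag and actin. Bacteria showing only the second color are internal. She should score roughly 150 cells per condition across independent experiments, noting any YopH concentrated around internal bacteria, which suggests secretion from within.

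Both the counts and the blot need repeating for every strain or treatment, since YopH itself affects uptake. She should also assay a host substrate, for example by following dephosphorylation of p130Cas.

**3. How should she interpret the measurements?**

She should calculate parental-to-knockout ratios for YopH, internal bacteria per cell, and external bacteria per cell. If the YopH ratio follows the internal ratio, uptake is suspect, and dividing by external counts will not remove its contribution. She should plot YopH against uptake across conditions and see whether equal uptake brings equal bands. A stronger band with weaker substrate modification warns that intensity may not reflect effector reaching its targets.

If signal follows uptake, she should report greater cell-associated YopH accompanying greater internalization in parental cells. If uptake is negligible or similar, an injection difference remains reasonable. These correlative checks supply no correction factor, cannot establish how much YopH remains inside bacteria, and cannot exclude an additional injection defect.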